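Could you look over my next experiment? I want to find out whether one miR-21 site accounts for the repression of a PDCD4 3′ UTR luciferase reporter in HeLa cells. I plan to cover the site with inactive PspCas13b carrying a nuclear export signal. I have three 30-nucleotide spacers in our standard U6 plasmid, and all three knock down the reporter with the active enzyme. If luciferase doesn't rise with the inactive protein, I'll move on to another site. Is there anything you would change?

Move your spacers into a modified U1 cassette before judging that site. U6 guides remain mostly nuclear even when Cas13b is exported, leaving little loaded protein to compete with the miRNA. Spacers that support cleavage can therefore shield weakly or not at all. U1 guides are capped and exported, so the same protein works better.

Begin with about 400 bp of human U1 promoter and make the first transcribed nucleotide adenosine. Replace the whole snRNA body with your spacer followed by the direct repeat. Omit stem-loop 4 and the Sm site, since the latter would send the guide back into the nucleus. Finish with the roughly ten native downstream nucleotides and the U1 3′ box, in place of the U6 terminator.

Keep your export-tagged protein. Run each spacer from both promoters, normalising each to its own non-targeting control. Support for this design comes mostly from reporters, and protection against endogenous miRNAs is untested. Include a reporter with the site mutated to show how much rescue complete shielding could give.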